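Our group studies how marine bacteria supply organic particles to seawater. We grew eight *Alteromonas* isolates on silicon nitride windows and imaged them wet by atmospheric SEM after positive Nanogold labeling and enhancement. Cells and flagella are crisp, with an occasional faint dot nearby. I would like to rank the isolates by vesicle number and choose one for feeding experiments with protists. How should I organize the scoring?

Please prepare fresh dishes with a lipid counterstain before ranking anything. Crisp flagella do not prove that vesicles are detectable. Enhanced gold can leave them nearly invisible, most likely because each carries so little metal, and you could discard your best producer.

Set aside two days and a fume hood. Everything is at room temperature unless noted.

**Fix and label.** Give the cultures 30 minutes in 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse. Follow with 6 µM positively charged 1.4 nm Nanogold for 20 minutes and gold enhancement for 10 minutes, washing in distilled water after each. Three washes of three minutes are a sensible start.

**Build metal onto the membranes.** This modified NCMIR sequence is the part that matters most. Rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4, then repeat the water washes after every treatment below.

1. Incubate for 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide.
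2. Treat for 20 minutes with filtered 1% thiocarbohydrazide, which lets more osmium attach.
3. Supply that osmium as 2% aqueous osmium tetroxide for 30 minutes.
4. Refrigerate at 4 °C overnight in 2% aqueous uranyl acetate.
5. Stain for 2 minutes with 0.4% lead citrate.

**Image and validate.** Use about 10 mg/mL glucose as the covering liquid, 30 kV, and no more than about 20,000×. Include stained marine medium without cells so that you can identify precipitates. Support for this stain rests on one species and its detection efficiency is unknown, so compare purified vesicles with and without it. Confirm budding by negative-stain TEM.

**Score.** Record vesicles per cell and per 100 µm². Anything beyond roughly 2–3 µm from the film goes unseen, so assay supernatants too before selecting an isolate for its yield.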